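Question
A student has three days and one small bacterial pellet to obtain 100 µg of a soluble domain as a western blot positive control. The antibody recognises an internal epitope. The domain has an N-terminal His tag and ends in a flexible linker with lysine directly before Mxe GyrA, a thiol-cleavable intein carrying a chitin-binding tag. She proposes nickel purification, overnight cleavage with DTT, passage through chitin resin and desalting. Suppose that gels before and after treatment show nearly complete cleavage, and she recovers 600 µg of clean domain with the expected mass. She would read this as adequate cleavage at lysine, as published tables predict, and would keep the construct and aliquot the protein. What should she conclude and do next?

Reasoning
She has 600 µg against a target of 100 µg. At perhaps 10 to 50 ng per lane, that is over ten thousand lanes, so quantity is settled unless the material is somehow not what it seems.

Could the cleavage be misleading? I know that the residue before Mxe GyrA affects both thiol cleavage and premature cleavage inside the bacteria, and that lysine is generally a favourable one. Since she purified through the N-terminal His tag, any domain released early would have been collected along with the precursor, so yield alone would not prove that DTT worked. But her gels before and after treatment show the conversion directly, and domain released by either route would serve equally well.

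Could intein or precursor remain? Both carry the chitin-binding tag, and a milligram or two is about what a millilitre of resin can hold. An overloaded column would leave extra bands, yet her product is clean and has the expected mass. Even a trace of precursor would run well above the band she needs.

The chemistry at the new end deserves a moment. DTT cleavage leaves a thioester that gradually hydrolyses, and the lysine side chain could conceivably attack it to form a lactam. That might matter if she wanted to ligate something there. Here it would change the mass by only tens of daltons to a little over a hundred, at the tip of a flexible linker, while the antibody binds internally. Attack by another protein molecule would produce dimers, but the clean preparation gives no sign of them. Any disulfides lost to DTT would also be lost in ordinary reducing sample buffer.

I find nothing that justifies spending her three days on recloning or further characterisation, and I am very confident that her reading is right. Cleavage at lysine was adequate for this construct under these conditions. She should keep the construct, aliquot and freeze the protein, and use it as her positive control.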